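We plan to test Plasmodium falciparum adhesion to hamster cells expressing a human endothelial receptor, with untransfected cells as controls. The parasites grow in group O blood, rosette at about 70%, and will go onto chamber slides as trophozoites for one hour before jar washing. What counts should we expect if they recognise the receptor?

Your infected cells will arrive already attached to something else. A covered surface can score as inactive however much adhesin it carries. Some mutant bacterial proteins likewise reach the cell surface yet escape antibody staining, probably because an altered fold tucks away the recognised sites.

Here the red cells in each rosette probably supply the cover. I suspect you could see near-background counts and dismiss a real receptor. That can happen on endothelium, although laboratories disagree and your transfectants need their own test.

Purifying trophozoites won't help, because they aggregate with each other. Let contact come before rosetting: add 500 µL per well of unpurified, synchronised rings at 5% parasitaemia and 1% haematocrit, without heparin. Culture overnight, confirming by smear that they become pigmented trophozoites. Adhesion may be weak, so replace the jar with 30 minutes face down on supports in warm, bicarbonate-free RPMI. Compare ring and trophozoite starts on both cell types, giving all the same gravity wash.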